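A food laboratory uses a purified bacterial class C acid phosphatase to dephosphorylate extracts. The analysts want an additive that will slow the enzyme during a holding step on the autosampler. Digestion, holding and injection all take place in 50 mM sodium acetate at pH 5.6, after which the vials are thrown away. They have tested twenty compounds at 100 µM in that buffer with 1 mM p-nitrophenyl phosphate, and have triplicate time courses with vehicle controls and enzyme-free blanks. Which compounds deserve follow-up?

Begin with what a rate depends on. For a competitive inhibitor at concentration I and substrate at concentration S,

v = Vmax·S/[Km(1 + I/Ki) + S].

Dividing by the vehicle rate cancels Vmax and leaves

R = (Km + S)/[Km(1 + I/Ki) + S].

Both Km and Ki can change with pH, so R describes only the pH at which it was measured. Ligands can also behave in ways this model does not cover, even stimulating an acid phosphatase in acid and inhibiting it at pH 8. The evidence for such reversal is narrow, but it justifies screening at both values when seeking inhibitors in general or ligands for use under other conditions.

Here the enzyme and additive stay at pH 5.6 from digestion to disposal. Inhibition at pH 8 would be of no use, so the existing screen is sufficient. Analyse it as usual.

1. Check that the timed samples were stopped identically, for example 60 µL into 100 µL of 3 M NaOH, before reading at 405 nm. The alkali develops the nitrophenol colour after the reaction has ended.
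2. Subtract the matching enzyme-free blanks to remove compound colour and spontaneous hydrolysis.
3. Fit a slope to the linear part of each time course. Absorbance is proportional to product, so this slope is proportional to v.
4. Divide each slope by the mean vehicle slope to obtain R. Percentage inhibition is 100(1 − R).
5. Keep compounds that reproducibly inhibit beyond control scatter. Retest potentially weak ligands at 1 mM if they dissolve, and set aside the rest, including stimulators.
6. Vary substrate and inhibitor at pH 5.6, measure Km, and compare the competitive model with alternatives.

Finally, try the best compounds in a real extract, since its substrates differ from the artificial one used for screening.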